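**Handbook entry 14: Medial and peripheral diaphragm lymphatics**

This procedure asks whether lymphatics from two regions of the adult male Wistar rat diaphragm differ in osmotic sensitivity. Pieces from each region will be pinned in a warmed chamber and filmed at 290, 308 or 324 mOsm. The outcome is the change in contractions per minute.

1. **Adjust osmolarity with mannitol only.** Sorbitol slows these vessels even at constant osmolarity, and reaching 290 mOsm by removing NaCl nearly stops them.
2. **Prepare one base,** so that glucose and salts never vary. Use (in mM) 119 NaCl, 5 KCl, 25 HEPES, 2 CaCl2, 2 MgCl2 and 16.5 glucose, at pH 7.4 and 37°C.
3. **Compare frequency at 16.5 and about 5 mM glucose.** High glucose slows mouse popliteal lymphatics, and this level is unverified in diaphragm. If it suppresses contractions, lower it, rebalance osmolarity and revalidate.
4. **Add 1, 16.5 or 33 mM mannitol.** These give 290, 308 and 324 mOsm, which you should confirm by osmometer.
5. **Record 5 minutes at 308 mOsm, then apply one test solution per piece.** Compare peak and late frequency with baseline and time-matched controls from the same region to separate response from drift.
6. **Watch the clock.** Limited bench experience suggests that longer exposures give inconsistent rates, so stop within about 20 minutes of first mannitol contact, including equilibration.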